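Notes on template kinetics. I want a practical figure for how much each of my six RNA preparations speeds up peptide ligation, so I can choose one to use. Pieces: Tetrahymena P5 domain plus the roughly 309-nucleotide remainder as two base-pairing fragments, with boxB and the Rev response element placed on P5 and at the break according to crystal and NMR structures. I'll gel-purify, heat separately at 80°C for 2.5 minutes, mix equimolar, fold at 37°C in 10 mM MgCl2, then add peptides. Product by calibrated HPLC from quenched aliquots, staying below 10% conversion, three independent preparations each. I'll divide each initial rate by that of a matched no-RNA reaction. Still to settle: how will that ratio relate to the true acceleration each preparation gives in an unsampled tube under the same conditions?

Let's start with what we're dividing. The top is the product formation rate with a particular RNA preparation, including background ligation, and the bottom is background alone. We need to ask whether anything makes the sampled reaction differ from an untouched one.

We might worry that boxB or the Rev response element misfolds the pieces or prevents docking. That could happen, and it could even abolish the acceleration. But the same fraction would be misfolded in the unsampled tube, so a low ratio would correctly tell us that the preparation works poorly. We'd only need the assembled fraction if we wanted a rate per correctly folded complex.

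Next, the product carries both binding peptides and may stay on the template. If RNA were much scarcer than peptide, we could pass one turnover before 10% conversion and average a burst with a slower phase. Our early aliquots would show that as curvature or an intercept, and we'd use the initial part. The untouched tube would slow down in the same way.

Finally, could sampling change the answer? Withdrawing well-mixed aliquots leaves concentrations unchanged. Product retained on RNA could be undercounted, but this binding is noncovalent and should be released by ordinary denaturing quench and HPLC conditions.

So we should expect each ratio to match that preparation's true initial acceleration within experimental error, with at most a few percent of bias from substrate depletion. We can use it to choose among the six at these peptide, RNA and magnesium concentrations.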